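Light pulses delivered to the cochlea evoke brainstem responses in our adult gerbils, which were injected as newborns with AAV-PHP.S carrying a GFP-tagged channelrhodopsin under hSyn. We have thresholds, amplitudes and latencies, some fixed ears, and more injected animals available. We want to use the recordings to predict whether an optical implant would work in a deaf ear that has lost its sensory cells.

Start from the origin of the signal. Light can excite an opsin-bearing neuron directly, or excite an opsin-bearing inner hair cell that then drives the neuron. Only the first route survives hair cell loss. The promoter cannot exclude the second, since hSyn can permit expression in most inner hair cells after this treatment.

The prediction therefore requires knowing expression on both sides of the synapse. Hair cells circle the modiolus, so thin cuts along that axis barely sample them. Cuts perpendicular to it, about 220 µm thick, retain an arc of the row with its neurons.

Prepare one such section per turn, immunolabel GFP, calretinin and parvalbumin, then clear and image confocally. For each cell type, divide positive density by total density to obtain transduction. Divide it instead by total density in untreated animals to obtain yield, which accounts for cells lost after injection.

If hair cells are positive, compare optical responses with those of injected ears whose hair cells were ablated with kanamycin. Similar thresholds and amplitudes would implicate neurons as the main source and support your prediction. Latencies may be longer with labelled hair cells present. Evidence here is sparse, so make that comparison before extrapolating.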